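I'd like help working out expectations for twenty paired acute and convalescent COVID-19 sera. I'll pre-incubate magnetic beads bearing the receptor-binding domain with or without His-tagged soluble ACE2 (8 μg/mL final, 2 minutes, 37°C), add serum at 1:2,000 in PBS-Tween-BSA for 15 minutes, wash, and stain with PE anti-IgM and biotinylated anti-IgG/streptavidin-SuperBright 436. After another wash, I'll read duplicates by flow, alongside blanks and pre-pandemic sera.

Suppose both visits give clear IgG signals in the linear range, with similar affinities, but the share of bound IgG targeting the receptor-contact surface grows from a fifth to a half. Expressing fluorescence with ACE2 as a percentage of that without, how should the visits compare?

Let's picture one bead carrying two kinds of IgG: those that need the receptor-contact surface and those that bind elsewhere. ACE2 should remove mainly the first kind. Since we divide each serum by its own signal without ACE2, and both are in the linear range, a rise in titre cancels out.

Could ACE2 instead dim everything, by coating the beads or disturbing detection? To mimic our effect, it would have to suppress binding by tens of percent, and more so at the second visit. But we have only 8 μg/mL against what is typically a milligram or more of BSA per mL, plus Tween, and we wash before staining. Neither ACE2 nor its His tag is a target for the detection reagents. Any small general loss would also scale both visits alike, preserving their order.

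Next, do we get enough ACE2 bound in two minutes? We have roughly 90 nM, against a dissociation constant of around 10 to 30 nM. Typical association rates put the half-time at roughly a minute or less, so most sites are covered when serum arrives, and ACE2 stays present during the incubation. At 1:2,000, specific IgG is probably around a nanomolar or below, so it has limited opportunity to take over in 15 minutes. We might get roughly 80% blockade, which narrows the gap a little, and similar affinities mean it should apply about equally to both visits.

So we expect the convalescent sample to give the lower percentage. After background subtraction, complete blockade would leave about 80% of the IgG signal at the acute visit and 50% at convalescence. With incomplete blockade, we might see roughly 85% and 60%. That fall of about 25 to 30 points reflects a larger share of ACE2-competing IgG, even if absolute fluorescence rises between visits.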